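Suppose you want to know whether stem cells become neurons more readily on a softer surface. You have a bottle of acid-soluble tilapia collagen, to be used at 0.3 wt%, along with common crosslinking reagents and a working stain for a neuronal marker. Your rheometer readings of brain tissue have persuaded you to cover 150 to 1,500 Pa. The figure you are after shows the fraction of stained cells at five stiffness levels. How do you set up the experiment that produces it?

Use one mole of NHS for every ten of EDC, vary EDC from 22 to 100 mM, and leave out neutralizing buffer. For your five levels, start with final EDC concentrations of 22, 37, 53, 77 and 100 mM. Those should land near 150, 500, 800, 1,150 and 1,500 Pa, although the middle three are interpolations.

Why does the ratio deserve your attention? Your whole horizontal axis depends on it. If you borrow the familiar NHS:EDC ratio of 0.5, stiffness no longer follows dose in a regular way. Two groups of cells might then look alike simply because their gels were alike. At 0.1, adding EDC stiffens the gel until you reach a plateau, and an excess does not soften it again. Don't reach down to 10 mM, though, because you will get only a thin, unstable layer. And if you neutralize, you invite fibrils that cloud your images.

Now for the bench work. Your collagen stays in dilute HCl at pH 3. Your crosslinkers go into water with NaCl, with salt matched across conditions. Cool both on ice, mix, and give the tube about 20 shakes. Centrifuge at 1,000 rpm for a minute at 4 °C and put it back on ice. Without delay, dispense 2 mL per 35 mm dish. Let the gels set overnight at 25 °C, then give them six 40-minute PBS washes.

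Before you commit any cells, calibrate, because this recipe comes from a single laboratory and your lot may differ. Put 24-hour gels made with 22, 50 and 100 mM EDC between parallel plates at 37 °C. Look for transparent samples about 1.5 mm thick, with storage modulus exceeding loss modulus across the frequency sweep. Adjust your five doses by interpolating between adjacent readings.

Finally, coat every gel with vitronectin so the cells can attach, and seed on top. The recipe does not cover embedding them. Plot your staining against the calibrated stiffness.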